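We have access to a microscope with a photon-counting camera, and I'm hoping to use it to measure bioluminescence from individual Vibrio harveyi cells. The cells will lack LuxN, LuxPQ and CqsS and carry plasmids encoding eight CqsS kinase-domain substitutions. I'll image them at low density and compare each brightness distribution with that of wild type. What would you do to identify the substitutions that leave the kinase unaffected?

Pair the imaging with a test of the purified proteins. Your camera reads the same pathway as a luminometer, and a fully repressed cell does not tell you how much kinase activity it has to spare. From a plasmid in this background, H324A and S374A shut off light completely, yet both autophosphorylate poorly. The defect shows consistently on gels, although it has not been expressed as a rate. Residual activity most likely suffices in cells, but cellular ATP or the native membrane might instead restore function.

Image wild type, H324A and inactive N320A beside your variants. For any bright variant, check expression, since cells without a receptor also glow. If H324A overlaps wild type, compare the three controls at native and reduced expression, bearing in mind that this remedy is unproven.

Most importantly, purify each dark variant, incubate it with [γ-32P]ATP, and run it beside an equal amount of wild type. Describe one that labels weakly as impaired in vitro. Count a substitution as harmless to the kinase only when its band and its brightness distribution both match wild type.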